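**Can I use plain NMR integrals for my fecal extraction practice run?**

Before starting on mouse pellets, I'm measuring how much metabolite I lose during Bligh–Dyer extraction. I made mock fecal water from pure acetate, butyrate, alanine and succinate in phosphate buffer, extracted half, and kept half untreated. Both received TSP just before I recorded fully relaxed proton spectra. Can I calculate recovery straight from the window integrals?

**Best answer:** Ordinary window integration counts everything under a peak, so it overestimates concentrations when broad background is present. Real fecal extracts can have that background at 1–5 ppm even with sharp lines, probably because macromolecules carry over.

Your mixture contains only pure small molecules, so that source is absent and plain integrals are fine. Process normally, divide each area by TSP's, adjust for volumes and TSP amounts, and calculate recovery as extracted divided by untreated. You need no ultrafiltration or local-minimum subtraction for this run.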